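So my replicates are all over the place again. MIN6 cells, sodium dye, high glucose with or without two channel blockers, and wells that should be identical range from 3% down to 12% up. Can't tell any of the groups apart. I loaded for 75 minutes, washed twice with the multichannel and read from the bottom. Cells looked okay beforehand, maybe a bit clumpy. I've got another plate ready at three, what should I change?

My best bet is uneven cell coverage, made worse by washing. MIN6 clumps lift easily, so a bottom read samples different amounts of cells and background in each well. Check the old plate under the microscope now. Bare patches or low raw counts in the outlying wells would support this.

At three, wash slowly against the wall with warm buffer, leaving about 30 µL behind each time in a 96-well plate and adding one extra exchange. Inspect the wells and exclude patchy ones before treatment. Use a multipoint read if available, record five to ten minutes of baseline, add compounds gently and normalise each well to itself.

If coverage looks good, suspect weak loading or unsettled baselines. Counts close to those of unloaded cells point to loading, so for SBFI try 5 to 10 µM with 0.02 to 0.04% Pluronic for 90 to 120 minutes. Keep glucose low for an hour before stimulation, including 20 minutes of recovery at reading temperature.

Spread at least six replicates per group across the inner wells, and include vehicle and gramicidin controls. If gramicidin responds consistently but glucose doesn't, the effect may be too small for the reader and need imaging. For the next seeding, dissociate thoroughly and use coated plates.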